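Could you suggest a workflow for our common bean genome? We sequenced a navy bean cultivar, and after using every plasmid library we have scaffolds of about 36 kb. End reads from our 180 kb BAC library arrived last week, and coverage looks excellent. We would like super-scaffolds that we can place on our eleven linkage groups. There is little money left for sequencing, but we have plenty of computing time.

Spend that computing time on aligning someone else's bean draft, and save the BACs for afterward. Your inserts cover five scaffold lengths. Even with excellent coverage, they would sort adjacent scaffolds into parallel chains, each padded with gaps for sequence that the others already contain.

Choose an independently assembled, closely related cultivar whose marker order agrees with your map. It needn't be polished, as its pieces only have to cross your breaks. Measure divergence in single-copy sequence, filter alignments accordingly, and chain the surviving hits into unique anchors.

Whenever your scaffolds sit next to each other on one of theirs, with at least two pieces of evidence, join them in that order and orientation with roughly that gap. Leave their bases out so your polymorphisms stay real. Pay for 40 kb fosmid ends only if no suitable draft exists.

Then bring in the BAC pairs and the linkage groups. I can't point to validation in beans, so look for marker order conflicts and for a total span well beyond your expected genome size.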